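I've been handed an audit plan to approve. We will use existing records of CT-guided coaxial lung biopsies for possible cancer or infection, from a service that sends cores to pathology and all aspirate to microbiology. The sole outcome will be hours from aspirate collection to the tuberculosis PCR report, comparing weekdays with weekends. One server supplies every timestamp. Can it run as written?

Mismatched clocks would be most people's first worry, but there is only one clock.

The allocation makes me pause, since searching just one of two samples forfeits whatever appears only in the other. With lung biopsies, omitting an aspirate cell block leaves some cancers undetected, and that may well have happened in these records.

To distort my audit, though, those misses would have to affect who is included or what is measured. I am counting every aspirate tested, whatever the diagnosis, and an overlooked tumor changes neither timestamp.

I'll approve it unchanged. I will extract collection and report times, group them by day of collection, and compare the median and spread of the delays for weekdays and weekends.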